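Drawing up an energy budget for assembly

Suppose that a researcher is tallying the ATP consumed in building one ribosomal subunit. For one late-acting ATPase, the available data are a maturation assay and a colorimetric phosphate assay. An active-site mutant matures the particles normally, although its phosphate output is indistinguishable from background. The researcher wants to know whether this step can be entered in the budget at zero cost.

A zero is premature. The mutant may cleave one ATP per particle and retain the products, which a free-phosphate assay would miss. Rescue suggests only that repeated turnover is unnecessary. Supply alpha-labelled ATP to enzyme on immature particles under single-turnover conditions, denature, and count all ADP above a control lacking the enzyme. Do this for wild type too, since its consumption sets the budget. Even if non-hydrolysable AMP-PNP drives maturation, suggesting that binding suffices, the enzyme may still spend an ATP in order to leave.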